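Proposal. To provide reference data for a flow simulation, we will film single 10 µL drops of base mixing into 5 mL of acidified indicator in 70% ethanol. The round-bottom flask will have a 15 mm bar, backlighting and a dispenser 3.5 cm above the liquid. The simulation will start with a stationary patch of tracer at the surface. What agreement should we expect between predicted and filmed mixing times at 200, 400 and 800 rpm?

Review. One addition begins at rest and the other arrives in motion. It is natural to neglect that difference, since a drop brings so little energy, but even a little may be enough to change where the added liquid ends up. It probably breaks through to the circulating interior, which helps whenever that circulation can disperse it quickly.

Your real drop will land at about 0.8 metres per second, while the simulated tracer must wait to be pulled under. Even an accurate flow model could therefore agree tolerably at 200 rpm, where falling brings no benefit, and predict times five to eight times too long at 400 and 800 rpm. You might blame its treatment of fast flow, and tune a sound model until it was wrong.

Those few centimetres matter at least as much as a doubling of stirrer speed, which shortens mixing three- to fivefold, and no single correction will cover all three speeds. Please film each speed with the dispenser clamped at 0, 1.75 and 3.5 cm from the surface. Record at least four runs per condition at 240 frames per second, and use the same 95% mixing criterion for film and simulation. Test the present model against the 0 cm runs, and reserve the others for a version that includes the drop's impact.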